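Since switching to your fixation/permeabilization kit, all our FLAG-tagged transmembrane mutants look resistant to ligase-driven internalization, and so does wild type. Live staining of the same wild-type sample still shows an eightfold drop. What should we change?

Stain for FLAG on live cells before fixation, and leave out permeabilization for that step. Permeabilizing lets the antibody reach protein in endosomes and the secretory pathway, so internalized protein still counts until it is degraded. Your eightfold drop with live staining shows that the ligase works, but the mutants need retesting.

Stain with a directly conjugated anti-FLAG antibody for 30 minutes on ice, include a fixable viability dye, and wash twice in cold buffer. Then either acquire immediately or fix in 1 to 2% formaldehyde for 10 to 15 minutes. If you need an intracellular marker, permeabilize afterward. Should that step involve methanol, choose a tolerant dye such as Alexa Fluor 647, since PE and APC are damaged by it.

To confirm the cause, split wild-type samples with and without active ligase into three treatments: live staining alone, live staining followed by the kit, and the kit followed by staining. Only the last should lose the difference. Include FLAG-negative cells, because high background after permeabilization can also hide the drop and calls for more blocking and less antibody.

If staining first does not restore the difference, check any fluorescent protein used to gate ligase-positive cells, as processing may have dimmed it. Use gentler fixation or an antibody against that reporter, or keep the live assay for surface measurements.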